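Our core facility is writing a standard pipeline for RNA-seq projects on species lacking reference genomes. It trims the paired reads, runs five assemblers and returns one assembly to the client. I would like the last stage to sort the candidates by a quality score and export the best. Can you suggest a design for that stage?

Have that stage build a comparison table, because sorting on one score would build an assembler preference into your service. RSEM-EVAL mostly credits completeness, and its size penalty does not dependably stop duplicated or misassembled entries. TransRate credits correctness and leanness while going easy on fragmentation, so it can turn the ranking almost upside down.

For each candidate, enforce the same contig cutoff and compute both scores from identical reads. Add BUSCO's four fractions, TransRate's uncovered-base fraction and the number of known proteins almost fully covered by an individual contig.

For annotation and expression clients, drop candidates with clearly poor full-length recovery. Then export whichever similarly complete candidate has the least duplication and uncovered sequence. Allow more redundancy for isoform projects, and weight TransRate more when false transcripts are costly.

Where only redundant options qualify, cluster and rebuild the table, looking for reduced duplication without gene loss even if RSEM-EVAL suffers. Flag contigs hitting unrelated proteins, and deliver the table with the rationale.

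These tendencies are not universal, so check them on your archived projects first.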